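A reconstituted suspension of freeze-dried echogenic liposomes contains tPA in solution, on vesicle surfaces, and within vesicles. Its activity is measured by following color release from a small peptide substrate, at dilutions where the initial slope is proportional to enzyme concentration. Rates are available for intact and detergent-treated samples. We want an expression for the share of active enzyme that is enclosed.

Let X be exposed activity and E enclosed activity. If substrate reaches both, intact and lysed samples each give X + E, so subtraction cancels E.

Excess PAI-1, being a protein, eliminates only X. The apparently uninhibitable remainder is therefore E, and **inhibited intact rate / untreated intact rate = E/(X + E)**. Adding detergent before PAI-1 exposes E and must leave almost nothing.

Full substrate access does not hold in every laboratory. Test it by comparing lysed and intact rates, correcting for detergent's effect on free tPA. A clear gain means the expression underestimates enclosure.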